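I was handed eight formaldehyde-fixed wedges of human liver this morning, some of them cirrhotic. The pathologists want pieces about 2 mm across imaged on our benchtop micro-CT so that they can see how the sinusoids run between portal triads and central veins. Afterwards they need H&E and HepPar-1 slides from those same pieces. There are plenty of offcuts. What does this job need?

A quick scan of an ordinary block could disappoint, because protein and wax are close in density. Still, unstained wax can yield cellular detail. Labs get mixed results, especially with liver, so I must test our machine. I'll start with a narrow paraffin core, scan for many hours, correct drift and apply phase retrieval. Can I follow the sinusoids that stained sections of that core show? If so, I'll stay with wax.

Otherwise I'll freeze-dry, since air roughly triples the density step. I'll acidify fixed, unstained offcuts with acetic acid, wash in phosphate-buffered saline and then ultrapure water, dehydrate in ethanol, snap-freeze and lyophilise to constant mass, provided our dryer tolerates ethanol. They'll be scanned dry, held rigidly in a closed, thin-walled tube. Rehydrating and embedding afterwards should leave both stains usable.

I must warn the pathologists that only about 30% of the volume, or two-thirds of the length, may remain, though the architecture largely survives. The evidence is slim, so I'll measure shrinkage myself and stain a conventionally processed neighbour alongside.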